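Show someone a dim stain for HIV envelope protein and they'll tell you that the cells make very little. They may be quite wrong. A sugar chain can keep antibodies off the receptor-binding site, while antibodies against other sites find plenty. Any binding assay sees only what is left uncovered.

Now let's try a cell biology problem.

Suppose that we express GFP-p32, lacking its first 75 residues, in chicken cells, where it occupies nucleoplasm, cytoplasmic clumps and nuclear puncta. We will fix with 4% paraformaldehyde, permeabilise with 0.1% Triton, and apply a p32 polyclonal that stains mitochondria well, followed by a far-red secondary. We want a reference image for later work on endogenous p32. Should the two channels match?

You'd like to say yes, since both report one protein. But GFP shines without being bound, so it serves as our independent view, like those other antibodies. The polyclonal needs access, and whatever surrounds p32 could act like the sugar. Apart from untagged endogenous p32, which only the antibody sees, a mismatch should therefore leave the antibody short. Where it falls short has to be learned: it can see nucleoplasm and even the clumps, yet miss the nuclear puncta. The evidence is thin, and we don't know whether masking or penetration is to blame. Without GFP, you'd call those puncta empty.

So this comparison belongs beside every such negative claim. Staining a different punctum component won't substitute, because its epitopes may be exposed when p32's aren't. Keep the truncation, which avoids mitochondrial import, and measure punctum-to-nucleoplasm intensity in both channels after background subtraction. If only GFP is enriched, call endogenous recruitment undetermined, try another fixation or antibody, and repeat the comparison.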